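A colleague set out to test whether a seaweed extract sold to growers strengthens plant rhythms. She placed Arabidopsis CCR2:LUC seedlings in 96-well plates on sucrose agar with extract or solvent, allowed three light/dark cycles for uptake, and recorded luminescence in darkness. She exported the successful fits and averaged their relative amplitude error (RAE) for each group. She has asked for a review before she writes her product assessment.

The uptake period is the main concern. Giving both groups the same stay was sensible, but three light/dark cycles in wells can themselves damp rhythms, delay peaks by around three hours and leave roughly a quarter of seedlings unfittable. An extract that merely prevented this decline would look as though it strengthened a healthy clock.

She should first record solvent controls after zero, one, two and three cycles in wells, all at the same age. The effect is known mainly from one reporter in one laboratory, so she needs its size in her own setup. She should plot damping, phase and percentage of failed fits against cycles, choose the shortest stay that permits uptake, and apply it to both groups, adding seedlings to cover expected failures.

Her average also leaves out the weakest plants. After fitting an identical window of at least three cycles, she should give every failure an RAE of 1 and average over all seedlings. If controls worsen with waiting, her assessment must say that any benefit may partly be protection against that decline.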